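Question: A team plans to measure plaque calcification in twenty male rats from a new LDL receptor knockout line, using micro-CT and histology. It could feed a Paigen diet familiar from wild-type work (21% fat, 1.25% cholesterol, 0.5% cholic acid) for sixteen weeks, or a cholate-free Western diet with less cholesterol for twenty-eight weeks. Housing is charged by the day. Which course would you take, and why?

Model answer: Both plans combine a raised input with a disabled route of elimination. Either may be tolerable alone, yet together they can produce far more accumulation than expected, because the animal has lost its means of compensating. Survival of normal animals tests only the input.

The disabled route here is receptor-mediated lipoprotein uptake, and the Paigen diet presses harder on it. Choosing that diet to save housing costs could sacrifice the cohort before anything calcifies.

The specific warning comes from ApoE knockout rats. The same formula can kill all of them suddenly within two weeks, apparently by pulmonary edema and probably because of lipid overload, whereas wild-type rats tolerate months of it. Results are inconsistent across laboratories, and receptor loss is a different defect, so the risk to this line is unproven and must be checked.

I would take the Western diet, subject to a survival pilot in a few knockouts lasting at least four weeks. It should include twice-daily breathing checks, with lipids measured at baseline, about day five and weekly. Persistently steep increases mean withdrawing the diet, and labored breathing means euthanasia and prompt necropsy. Since passing does not exclude later deaths, I would continue observation in the main study and retain a chow-fed knockout group.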